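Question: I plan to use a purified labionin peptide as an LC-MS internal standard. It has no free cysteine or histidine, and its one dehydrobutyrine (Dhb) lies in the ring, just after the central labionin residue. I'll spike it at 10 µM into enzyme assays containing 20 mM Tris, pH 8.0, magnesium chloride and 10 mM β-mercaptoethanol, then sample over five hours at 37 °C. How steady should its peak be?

Best answer: Your standard has to be inert, yet it carries a potentially reactive group inside a ring and will sit for hours with a reaction partner. A group that is sluggish in an open chain needn't stay sluggish when constrained, and apparent crowding is a poor guide to what happens.

Here the group is Dhb and the partner is your reducing agent. Any addition removes signal from the standard's mass, inflating every analyte ratio, with the largest error at the last time point.

Labionin formation can strongly activate Dhb in this position toward thiols, even with a quaternary carbon next door. The ring probably bends it toward the shape of the product. Although linear Dhb shows no detectable reaction under your conditions, expect to lose roughly a third of the cyclized peptide in an hour and over 70% in five. Those figures come from one scaffold, so incubate your standard in buffer alone and look for +78.01 Da at both times. If that peak grows, add the standard only after acid-quenching each sample.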